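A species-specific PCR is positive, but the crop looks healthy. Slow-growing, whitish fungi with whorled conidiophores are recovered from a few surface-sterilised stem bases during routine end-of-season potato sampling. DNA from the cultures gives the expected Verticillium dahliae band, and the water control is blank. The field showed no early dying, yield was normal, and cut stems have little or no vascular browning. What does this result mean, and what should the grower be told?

This could be low-level Verticillium dahliae infection, which is often symptomless, especially as stems senesce, but the band is only presumptive. Gibellulopsis nigrescens, a weakly pathogenic lookalike on potato, also fits and can give the same band with the Df/Dr primers. A water blank doesn't test for that. Sequence ITS from the cultures and compare it with authenticated references. Also check the plates over two to three weeks: V. dahliae forms black microsclerotia and G. nigrescens only chlamydospores, though their absence proves nothing.

I would tell the grower that this crop needs no treatment and the identification is pending. If V. dahliae is confirmed:

- The fungus survives for years in soil, so keep three to four years between potato crops, favouring cereals.
- Use certified seed and avoid water and nutrient stress.
- Before the next potato crop, consider a soil test for V. dahliae and root lesion nematodes, which together cause early dying. If counts are high, choose a more resistant cultivar or another field.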